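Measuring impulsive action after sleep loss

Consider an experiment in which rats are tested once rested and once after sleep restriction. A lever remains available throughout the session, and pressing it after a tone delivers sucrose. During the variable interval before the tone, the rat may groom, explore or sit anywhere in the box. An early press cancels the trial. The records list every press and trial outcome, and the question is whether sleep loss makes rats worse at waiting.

Scoring depends on what waiting requires. Where an animal must hold a position until the cue, brief departures and returns should be counted alongside completed early responses, which alone can miss an impairment. These rats may wait anywhere, so no such departures exist to score, and early presses are the proper measure.

Divide trials with an early press by all trials for each rat in each condition, and make a paired comparison. Examine completed trials and response latencies as well, since sleepy animals may simply work less.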